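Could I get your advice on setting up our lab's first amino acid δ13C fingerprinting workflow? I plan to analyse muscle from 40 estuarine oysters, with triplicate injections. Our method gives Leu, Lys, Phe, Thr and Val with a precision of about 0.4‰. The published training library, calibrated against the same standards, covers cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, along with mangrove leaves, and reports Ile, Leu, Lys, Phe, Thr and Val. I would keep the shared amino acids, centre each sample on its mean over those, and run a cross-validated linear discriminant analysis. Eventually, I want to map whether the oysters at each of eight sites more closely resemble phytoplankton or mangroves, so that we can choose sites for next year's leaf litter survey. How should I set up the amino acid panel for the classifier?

We have five amino acids in common with the library, so let's see whether anything spoils them between the food and the classifier. All five are essential, and their carbon skeletons generally reach oyster muscle with little isotopic change. Shared standards deal with the main calibration worry, and centring removes any offset common to all five.

Could losing Ile hurt us? It might carry some separation, but we can't use a variable we haven't measured, and imputing it adds no information. Cross-validation on the reduced library will tell us whether the remainder is enough. We do need to remove Ile before centring, or the library and oysters would be referenced to different means.

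What does centring then hand to the classifier? Each sample's five values now sum to zero, so any four determine the fifth. Supplying all five makes the covariance matrix singular, which some software handles quietly and some does not. Leaving out one centred column loses nothing, and ordinary linear discriminant analysis gives the same result whichever we omit.

Could the oysters contain something outside the library? Bacterial reworking of litter might supply different fingerprints, and the classifier would still assign them a class. That would matter greatly for estimating diet fractions, but we are asking about relative resemblance to choose survey sites. Likewise, our 0.4‰ precision is likely to be small beside the difference between algae and vascular plants.

So I would go with your plan. We keep Leu, Lys, Phe, Thr and Val, average the triplicates to give one record per oyster, and centre both datasets on those five. We then supply four centred columns, train phytoplankton against mangrove with equal priors, and map the discriminant scores by site.

As a precaution, we should hold out whole species or strains during cross-validation, so that replicate cultures don't flatter the accuracy. I'm confident in the panel and fairly confident it will separate the two sources. I expect most oysters to fall nearer phytoplankton, with the continuous scores showing which sites lean towards mangroves.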